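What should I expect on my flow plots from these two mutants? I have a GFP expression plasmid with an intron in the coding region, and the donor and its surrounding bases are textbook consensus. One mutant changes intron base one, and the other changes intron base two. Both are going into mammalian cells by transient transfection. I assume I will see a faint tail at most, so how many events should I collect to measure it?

Your usual event count should suffice, because both mutants will probably show a sizeable green population, possibly approaching the unmutated plasmid's. Conservation in genomes misleads here. Consensus neighbors likely preserve U1 recognition, and a heavy plasmid load makes imperfect splicing visible. If you want dark cells, mutate the two donor bases together, or combine one with a change at the last exon base or intron positions three to six. Support comes from a single intron, so run your constructs beside the parent with a transfection marker, comparing brightness as well as percentages.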